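A fisheries analyst would naturally assume that a boat visiting port leaves a position record there. I have been reading about why that fails: transmitters can go quiet near harbour, so software demanding an in-port position misses real calls, joins separate trips and overstates their length.

My other reading concerned cell lines that fail when warmed. Geneticists seeking the mutation often keep only amino acid substitutions in essential genes. Yet heat can make a dispensable protein necessary, so the culprit may be an outright gene loss, already filtered away. Both searches make a common sign compulsory, and lose the real cases without it.

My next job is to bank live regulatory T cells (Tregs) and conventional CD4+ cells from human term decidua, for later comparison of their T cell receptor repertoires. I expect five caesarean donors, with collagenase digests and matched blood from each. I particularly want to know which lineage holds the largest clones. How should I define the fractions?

Live sorting forces me to use outward signs of identity, since FOXP3 staining requires fixation. Whatever sign I make compulsory, clones lacking it will be missing from the bank. Low CD127, the usual blood criterion, would be my in-port record: some decidual Tregs express CD127, and I would undercount their clones. Demanding PD-1-negative conventional cells would resemble the mutation filter, removing the very class I am seeking. PD-1-high FOXP3-negative cells are probably expanded conventional effectors, so without them that lineage could look misleadingly unexpanded.

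Unlike filtered data, discarded cells cannot be recalled, so I must settle this beforehand. CD26 is reported to be low on decidual Tregs, though experience with these gates is mixed. I will stain spare digests from several donors for FOXP3 and Helios, and compare purity and recovery under CD26 and CD127 gating. If CD26 holds up, I will bank Tregs as CD25-high CD26-low and conventional cells as CD25-low/intermediate, with a gap between and no CD127 or PD-1 exclusion. Blood keeps its CD25/CD127 gates.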